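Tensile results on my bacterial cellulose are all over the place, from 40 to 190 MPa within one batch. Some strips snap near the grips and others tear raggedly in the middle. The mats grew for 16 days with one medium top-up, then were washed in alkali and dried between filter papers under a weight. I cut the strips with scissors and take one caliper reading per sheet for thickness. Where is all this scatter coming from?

Most of it probably comes from cutting and gripping, with thickness error on top. Dried bacterial cellulose is very sensitive to notches, and your higher values are plausible for sound material.

Scissors leave small edge nicks that start tears at low loads. Cut with a fresh scalpel or rotary blade in one pass against a steel rule, or use a dogbone die, and reject flawed edges under magnification before testing. Breaks near the grips suggest pinching or misalignment, so use card tabs or rubber-faced jaws, align carefully, and record grip failures separately.

Thickness comes next. These films are often only 20 to 100 µm thick, while calipers are good to about 20 µm. A bad reading shifts every result from that sheet, and a single reading misses variation within it. Measure each strip at three to five points with a flat-faced micrometer reading to 1 µm.

The top-up may also have created a weak interface, particularly if it submerged the mat. Look for stepped, separating plies in the ragged breaks, and try peeling a wet offcut. If it splits, skip the top-up, since even small feeds can submerge a floating mat. If you need thicker mats, let them anchor in mesh with roughly 1 mm openings, fixed at the starting liquid surface, then feed about 1 mm daily. Moisture and uneven drying add further scatter, so change the filter papers until the sheets are flat and dry, then condition strips for 48 hours at about 23 °C and 50% relative humidity. A closed box over saturated magnesium nitrate comes close.

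For the quickest diagnosis, sort your existing results by sheet and break location. Differences mainly between sheets implicate thickness, while low values clustered at the jaws implicate gripping. Then cut ten strips each by scissors and blade from one sheet, say 10 mm wide with a 30 mm gauge length, and test at 1 mm/min.

Weigh those strips first and also calculate tensile index, which is breaking force divided by width and by mass per area. It removes thickness altogether and is your fallback if the films are too uneven to measure. A coefficient of variation of 10 to 20% is a realistic goal.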